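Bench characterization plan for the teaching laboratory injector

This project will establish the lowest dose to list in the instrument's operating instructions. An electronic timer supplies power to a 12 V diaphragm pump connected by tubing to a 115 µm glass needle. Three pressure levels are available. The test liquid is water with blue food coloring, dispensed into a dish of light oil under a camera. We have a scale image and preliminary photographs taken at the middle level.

Most operators would select the lowest pressure and lengthen the pulse until drops appear. We expect that route to give a minimum about twice as large as necessary. Water stays in the needle until the pump has spun up and overcome the capillary pressure at the tip. A weakly driven pump seems to reach that point slowly and irregularly, so it becomes dependable only with pulses that already deliver a sizable drop.

**Primary search.** We will use the highest level, starting at 10 ms. With pressure unchanged, duration will fall by 1 ms per step, with eight shots at each. The descent ends when shots are missed or variability jumps, and the shortest stable pulse will be retained. No restrictor will be fitted beforehand, since steady-flow calculations assume a pressure that the needle probably never experiences.

**Measurement.** Every drop will be photographed with the scale in view, and its diameter d converted to volume by πd³/6. Each setting will be summarized by its mean, relative standard deviation and failure count.

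**Working range.** Durations above 10 ms will be tried until delivery turns irregular, which could happen by roughly 25 ms. Volume will be regressed on duration for stable settings only. The line will have an intercept because flow does not begin at switch-on.

**Other levels.** We will move to a lower pressure if jetting occurs. Lower levels may also be listed for larger doses, where timing is more forgiving and the response tends to be straighter. Each pressure, needle and liquid gets a separate calibration.

**Confirmation.** The listed minimum will come from a new set of drops at the retained setting. Something near 25 nL, varying by about 15%, would be unsurprising. That expectation has little evidence behind it and the mechanism is unconfirmed, so we will also find the lowest level's minimum as a check.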